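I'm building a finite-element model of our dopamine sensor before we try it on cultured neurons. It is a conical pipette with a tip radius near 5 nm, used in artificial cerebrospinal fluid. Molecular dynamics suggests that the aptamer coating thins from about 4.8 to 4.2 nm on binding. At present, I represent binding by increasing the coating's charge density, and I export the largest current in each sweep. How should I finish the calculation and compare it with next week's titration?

Export the low-current branch, near +0.5 V inside relative to bath, and let binding change ion mobility as well as charge.

Treat the coating as a charged layer that ions can enter. For the bound state, reduce its thickness and set ρ = ρ0·h0/h and D = D0·h/h0 within it. Your dimensions give about 1.14ρ0 and 0.875D0.

The denser charge strengthens rectification, so the high current grows and the low current drops. Slower diffusion reduces both. The largest current thus receives opposing contributions and may hardly change, whereas the low current receives two decreases. Your present model would suggest a misleading gain at negative bias and understate the useful loss at positive bias. An expanding coating would reverse both effects and raise the low current.

In the titration, save complete sweeps and compare |I|/|I_blank| − 1 at +0.5 V with the prediction. Expect a decrease on the order of 10% at saturation. A flat negative branch alone is no reason to discard a pipette.

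The diffusivity rule is an assumption, so expect only qualitative agreement. Test it by running the model with and without that rule and comparing both versions with your measurements at each polarity.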